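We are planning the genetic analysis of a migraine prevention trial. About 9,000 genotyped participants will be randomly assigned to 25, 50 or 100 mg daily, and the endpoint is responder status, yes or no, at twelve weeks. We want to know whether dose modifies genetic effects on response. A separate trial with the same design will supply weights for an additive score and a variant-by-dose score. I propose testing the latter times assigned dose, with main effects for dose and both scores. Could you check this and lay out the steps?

Your model is the right one. A product like this misleads when the exposure is a heritable trait whose genetic effects are substantially modified by the outcome. The exposure then contains a genotype-by-outcome term, and multiplying it by the interaction score puts the outcome on both sides of the regression. In that situation, one uses the exposure's additive polygenic score in the product.

Your doses are assigned at random. Neither genotype nor eventual response can influence the assignment, so the interaction cannot run backwards, and a polygenic score for assigned dose would be pure noise. Proceed as follows.

1. In the separate trial, regress response on each variant, dose, variant×dose and covariates. Save the additive and interaction weights. Confirm that nobody is enrolled in both trials, so that the weights are independent of your outcomes.

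2. Align effect alleles between the datasets and code dose identically. For each of your participants, sum allele counts times the additive weights to obtain S_add, and times the interaction weights to obtain S_int.

3. Fit the logistic model response ~ S_add + dose + S_int + S_int×dose + covariates, including ancestry components and any randomisation strata. Retain all three main effects. With them included, this test is calibrated for a binary endpoint.

4. Use the assigned dose throughout. The amount people actually take can depend on how their migraines respond, and so lacks the protection of randomisation.

5. Test the S_int×dose coefficient at your prespecified threshold, correcting for any additional endpoints. Report its confidence interval, so that readers can see what sizes of interaction on the log-odds scale are compatible with the data.

There is no reverse scan to run. Write S_int×assigned dose into the protocol as the primary test, just as you proposed.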